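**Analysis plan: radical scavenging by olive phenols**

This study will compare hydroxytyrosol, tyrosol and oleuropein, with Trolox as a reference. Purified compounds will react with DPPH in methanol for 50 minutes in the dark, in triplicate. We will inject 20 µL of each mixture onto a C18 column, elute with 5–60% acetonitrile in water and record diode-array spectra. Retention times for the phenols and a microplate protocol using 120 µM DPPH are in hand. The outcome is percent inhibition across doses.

**Working concentration.** The DPPH level will be fixed before any phenol is assayed, because it determines whether inhibition can be measured at all. Highly aqueous gradients reduce the radical to DPPH-H during chromatography. The loss can amount to a few tenths of a millimolar and sometimes 1 mM, well beyond what the microplate recipe supplies.

Methanolic DPPH alone will be injected at 0.5, 1, 1.5, 2, 2.5 and 3 mM under the study conditions. Eluents will be free of acid, which can add peaks and impair resolution. We will integrate the radical at 517 nm and DPPH-H at 330 nm, identifying the latter by its earlier elution and missing 517 nm band.

The radical/DPPH-H area ratio will be plotted against concentration, and a level on its plateau selected once detector saturation is excluded. We provisionally specify 2.5 mM. That value derives from one system, so our own curve will take precedence and will be repeated after any change of column, gradient or injection volume.

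**Reactions.** Five volumes of 3 mM DPPH and one volume of 3 mM phenol will give 2.5 and 0.5 mM, respectively. Controls will receive methanol. Serial dilutions of the phenols will provide dose–response curves, since strong scavengers will remove most radical at the top dose.

**Calculation.** Inhibition will be 100 × (control area − sample area)/control area at 517 nm. We will examine the calibration intercept, because a high R² does not exclude loss. In principle, a constant loss L at concentration C multiplies inhibition by C/(C − L), roughly 1.1 even at 2.5 mM. Absolute values will therefore use areas converted to concentrations, within the calibrated range.

**Validation.** Mixing DPPH with inactive flavone must leave both peaks unchanged. Selected mixtures will also be run from 30% acetonitrile, and disagreement beyond a few percentage points will prompt a review of the working concentration.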